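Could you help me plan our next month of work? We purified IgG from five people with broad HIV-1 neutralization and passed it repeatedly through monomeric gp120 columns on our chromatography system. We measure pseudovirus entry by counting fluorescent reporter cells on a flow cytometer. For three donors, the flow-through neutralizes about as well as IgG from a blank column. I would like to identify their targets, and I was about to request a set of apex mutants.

Request N332-supersite mutants too, and run them on all five donors. A column removes only antibodies that bind its particular gp120. N332-dependent antibodies can flow through, perhaps because they prefer trimers or need glycans that the recombinant protein lacks.

1. Choose at least four pseudovirus backgrounds that each donor neutralizes, ideally from different subtypes.
2. Titrate unfractionated IgG against each parent and its single and double supersite glycan knockouts. A neighboring glycan can mask a single loss.
3. Divide mutant IC50 by parental IC50. Consistent increases support N332 dependence even when the column removed nothing.
4. Run apex mutants at 160, 166, 169 and 171 in parallel. Follow unexplained activity with interface mutants and membrane-proximal peptide competition.
5. Rank sites by median potency loss and the fraction of viruses affected, allowing mixed or undefined calls.

Trusting the column could cost you up to about half of your N332 donors. Experience varies between laboratories, and you might lose none, so tabulate column and knockout results together to find out.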